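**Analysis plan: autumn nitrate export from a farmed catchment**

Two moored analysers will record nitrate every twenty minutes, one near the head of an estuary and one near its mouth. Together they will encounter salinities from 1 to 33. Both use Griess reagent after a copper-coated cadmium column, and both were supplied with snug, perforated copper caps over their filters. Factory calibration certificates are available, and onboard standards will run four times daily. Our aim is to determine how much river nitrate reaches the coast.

**Main decision.** The caps will be replaced with plastic guards over 0.45 µm polyethersulfone filters in plastic holders. Copper alloys and copper paint will be kept away from the sampled water. Simply loosening the caps is insufficient, since no safe spacing is known.

**Rationale.** Intake copper can hide half or more of the nitrate in estuarine water. Losses tend to rise with salinity, so the seaward station could understate export while showing sensible tidal patterns. Indirect evidence points to Cu(I), protected by natural thiols and chloride, degrading the diazonium intermediate before it couples into dye.

Routine quality control would overlook this. Onboard standards enter downstream of the caps, clean solutions lack the thiols, and Cu(II) spikes test a form that cadmium systems tolerate. The column's own copper is a different case, because the cadmium beneath corrodes first and should keep it metallic.

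**Procedure.**

1. Before any cap is reconsidered, we will gather fresh water from both stations, covering the full salinity range.
2. Each batch will be measured in triplicate through capped and all-plastic intakes, in alternating order, after twenty minutes of standing.
3. We will compute bias (%) = 100 × (capped/all-plastic − 1) separately for each salinity. Suppression exceeding replicate scatter in any batch will disqualify the cap.
4. The comparison will be repeated on nitrate-spiked artificial seawater containing glutathione at 8 mg/L. Passing this challenge will not override a failure in site water.
5. In the field, filters will initially be renewed weekly, with the schedule revised according to observed fouling. Mechanical cleaning will be added if necessary.
6. Reference bottles will be filled away from each intake, at the moment of sampling, throughout a tidal cycle. We will plot analyser-to-bottle ratios against salinity and investigate persistently low values or a downward trend.
7. Only records that agree with the bottles within their combined uncertainty will be multiplied by water transport to estimate export. Affected periods will be reported as gaps, without rescaling by a constant factor.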